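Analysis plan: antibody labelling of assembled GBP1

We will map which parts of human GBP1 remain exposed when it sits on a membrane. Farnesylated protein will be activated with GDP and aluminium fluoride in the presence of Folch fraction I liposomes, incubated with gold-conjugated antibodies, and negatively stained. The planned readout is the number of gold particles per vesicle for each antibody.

We will replace Folch with brain polar lipid extract before labelling. Although Folch is anionic, activated GBP1 mostly forms free discs and stacks beside it, so bare vesicles could be misread as hidden epitopes. Extra phosphatidylserine or PI(4,5)P2 does not help, whereas 25% cholesterol does. Because free polymers also pellet, we will instead require a fringe roughly 28 nm thick and an activation-dependent rise in FRET between labelled protein and lipid. Evidence for this preference is limited and varies between laboratories, so we will test our own batch.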